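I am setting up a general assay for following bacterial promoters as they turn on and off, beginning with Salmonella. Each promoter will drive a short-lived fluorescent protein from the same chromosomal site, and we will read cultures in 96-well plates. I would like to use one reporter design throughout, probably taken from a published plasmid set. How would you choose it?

A well's fluorescence reflects how much reporter has been made and matured, less what has been degraded. A degradation tag therefore lets the signal fall, but also dims it. On plasmids, AAV and LVA leave roughly 15% to 60% of the brightness. From one chromosomal copy, in at least one Salmonella strain, they leave nothing a plate reader detects, even with a strong promoter. Copying a plasmid design could make active promoters look silent.

Begin with mNeonGreen-ASV, which stays visible and has a half-life near an hour. Experience is mixed across labs, so validate it as follows.

Place untagged, ASV and AAV versions at your site behind a promoter you intend to study. Compare three independent cultures apiece with nonfluorescent cells, establishing first that you can see the untagged one. Add chloramphenicol (10 µg/ml) and spectinomycin (50 µg/ml), and track fluorescence and OD600 every 10 minutes for three hours. Use the tagged-to-untagged ratio, because continued brightening can mask decay.

Adopt AAV only if it is plainly visible and you need its speed. Otherwise standardize on ASV, keeping plasmids for promoters where it is too dim or slow.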